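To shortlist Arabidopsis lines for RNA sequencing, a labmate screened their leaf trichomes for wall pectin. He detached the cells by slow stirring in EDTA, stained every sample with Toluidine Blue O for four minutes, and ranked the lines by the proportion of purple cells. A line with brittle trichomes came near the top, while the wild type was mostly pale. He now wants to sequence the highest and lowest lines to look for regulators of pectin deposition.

Rankings like this can arise when cells are scored while dye is still getting into them. Gently stirred trichomes are mostly faint after a few minutes and need about an hour, whereas vortexed ones color within five. Damage is the probable, though unconfirmed, cause of faster entry. A brittle line might therefore lead the ranking without having any extra pectin, and the sequencing would pursue the wrong trait.

The shortlist needs rebuilding. For each line, he should add 20 µL of 0.02% (w/v) Toluidine Blue O to 20 µL of trichomes in phosphate-buffered saline and allow at least 60 minutes in darkness. To fix the exact duration, he should first inspect aliquots at 5, 30, 60 and 120 minutes, then adopt one time at which all lines have reached a plateau. Faint and clear cells belong in separate columns, and a vortexed aliquot serves only to show that the stain is working.

Differences that vanish with longer incubation do not justify sequencing for pectin regulators. Lines that stay weak, and also stain poorly with Ruthenium Red, merit chemical confirmation first.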